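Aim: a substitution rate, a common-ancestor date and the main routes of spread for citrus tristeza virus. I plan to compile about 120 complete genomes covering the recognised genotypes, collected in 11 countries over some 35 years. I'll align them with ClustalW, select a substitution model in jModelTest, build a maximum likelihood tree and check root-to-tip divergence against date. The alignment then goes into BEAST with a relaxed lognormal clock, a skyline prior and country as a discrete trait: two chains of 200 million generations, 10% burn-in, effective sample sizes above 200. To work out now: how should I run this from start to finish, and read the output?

BEAST assumes that every site in the alignment shares one genealogy. Citrus tristeza virus breaks that assumption badly: long-lived trees carry mixed infections, recombination is common, and some recognised genotypes are themselves mosaics. Across complete genomes, imported segments would be read as repeated substitutions, distorting the rate, root date and routes. Neither a relaxed clock nor high effective sample sizes would fix that.

So I'll screen the alignment first with RDP and GARD, then remove recombinants or split it into blocks without detectable breakpoints, each with its own tree. Model selection, maximum likelihood trees and root-to-tip regression come next for each block, followed by date randomisation. Thirty-five years may not calibrate the deep splits between genotypes, so I may need to work within genotypes.

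Only blocks with temporal signal go into dated BEAST runs. I'll confirm that both chains agree, discard burn-in, and report rates and dates with 95% HPD intervals. Each date applies to its own block. I'll trust routes only if they have strong Bayes factors and survive balanced subsampling by country.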